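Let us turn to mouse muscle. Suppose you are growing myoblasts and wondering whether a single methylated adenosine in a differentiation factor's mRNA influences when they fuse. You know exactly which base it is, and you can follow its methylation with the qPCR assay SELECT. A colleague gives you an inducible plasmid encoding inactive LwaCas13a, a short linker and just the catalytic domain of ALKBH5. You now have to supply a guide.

Most people would aim a little to one side, reasoning that ALKBH5 likes single strands, and they could easily get no editing. With this particular protein, three nucleotides to the side can already be too far. You might then conclude that the mark is irrelevant to muscle when you had never removed it.

So put the guide right over the adenosine. Take fourteen bases before it, the adenosine itself and thirteen after. Check that this stretch is unique in the mouse transcriptome, and write its reverse complement. That is your spacer. How does the enzyme get at a covered base? We do not know. We do know that reach varies between constructs, so do not borrow a distance from another Cas13 editor.

The rule comes mainly from one human site, so test two or three covering guides against a flanking one. Induce for about a day, then calculate 2^(−ΔΔCt) relative to an unmethylated position on that mRNA and to uninduced cells. Higher values mean less methylation. Include non-targeting and inactive H204A controls before interpreting any change in differentiation.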